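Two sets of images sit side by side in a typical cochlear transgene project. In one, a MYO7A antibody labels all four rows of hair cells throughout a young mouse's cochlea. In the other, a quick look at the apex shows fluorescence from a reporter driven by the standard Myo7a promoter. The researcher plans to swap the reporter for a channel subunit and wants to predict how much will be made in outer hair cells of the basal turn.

The prediction follows from what produces each signal.

1. Let C be the amount of canonical MYO7A in a cell, and let A be the amount of all other isoforms. The antibody detects them together, so staining is roughly proportional to C + A.

2. The standard promoter comes from around the canonical first exon. Its output, T, follows that transcript alone, so T tends to rise and fall with C.

3. A large sum does not imply a large C. A cell with plenty of A stains brightly even when C is zero, so staining cannot predict T.

4. The canonical share, C / (C + A), depends on cell type and position. It accounts for most MYO7A in inner hair cells. In outer hair cells, it is about half at the apex, a third in the middle and little or none at the base.

5. At the base, then, C is near zero in outer hair cells, and so is T. Expect essentially no channel subunit there, however bright the neighboring inner hair cells are.

6. This gradient belongs to the endogenous isoform and persists at a month of age. Waiting, adding insulators or trying another integration site is unlikely to remove it. The promoter must be replaced.

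7. A probably comes from a start site about 10 kb downstream. That origin is inferred, so the region cannot be treated as a validated promoter.

8. Instead, make T independent of C. Assemble CAG, a loxP-flanked stop cassette, the subunit coding sequence and polyA, and cross to Gfi1-Cre or Atoh1-Cre. Cre now selects the cells, while CAG sets the level.

9. This design rests on general practice and needs checking at the experimental age. With imaging settings fixed, calculate positive cells / total cells and transgene intensity / MYO6 intensity for each hair cell type in each turn. MYO6 serves as the denominator because it is stable along the cochlea.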